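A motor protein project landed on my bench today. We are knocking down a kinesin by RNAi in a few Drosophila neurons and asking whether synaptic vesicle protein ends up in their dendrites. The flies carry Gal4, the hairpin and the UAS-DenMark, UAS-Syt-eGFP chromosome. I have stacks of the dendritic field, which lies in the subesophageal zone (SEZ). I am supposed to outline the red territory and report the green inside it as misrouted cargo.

Before measuring, I have to know whose green this is. This reporter can stain the SEZ aberrantly, seemingly independently of Gal4, and my outline would include that staining. Normal dendrites could then appear full of cargo in every animal, however specific the driver.

The essential addition is a cross of the same reporter stock to flies without Gal4. I'll process those brains in one batch with the knockdowns and the driver-positive RNAi controls, keeping microscope settings fixed. The RNAi controls alone cannot separate normal dendritic signal from reporter background. The artifact has only been described qualitatively, so I have no standard amount to subtract, and our stock may prove clean.

After mapping the cells with a membrane marker, I'll work through individual optical sections. I'll retain green that follows their branches and clearly exceeds the spread of driverless values at that location, then compare it between knockdowns and RNAi controls. Until then, my notes will record SEZ puncta of uncertain origin, with no claim of misrouting or dendritic output.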